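Does an identifying mark still identify when the surroundings change?

Immunologists commonly recognise macrophages by the surface protein CD64. In the mouse tongue, however, Langerin-positive dendritic cells display plenty of it, so a CD64 count includes them and credits macrophages with their behaviour.

Microbiologists infer a bile acid pathway from several bacterial genes. In short bowel syndrome, most of those genes appear even when the products are scarce, probably because other bacteria supply similar ones. Their agreement adds little.

The biology differs, but both rules admit outsiders.

**Exercise**

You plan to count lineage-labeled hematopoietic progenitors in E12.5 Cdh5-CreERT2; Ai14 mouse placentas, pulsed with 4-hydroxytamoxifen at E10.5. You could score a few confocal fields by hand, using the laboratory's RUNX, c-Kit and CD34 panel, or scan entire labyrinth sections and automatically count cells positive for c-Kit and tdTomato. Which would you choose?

**Solution**

The scan imports a two-marker rule into a new tissue, where a single unrelated population could satisfy both conditions. Sinusoidal trophoblast giant cells do, so they inflate the progenitor count as dendritic cells inflate the macrophage count.

These giant cells are strongly c-Kit-positive. The pulse labels them and MCT1-positive syncytiotrophoblast I, probably through Cdh5 expression, while sparing MCT4-positive layer II. Thus tdTomato surrounds maternal blood, besides marking fetal endothelium and about 70% of progenitors.

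Choose the confocal fields. Require c-Kit, nuclear RUNX and a position inside a fetal vessel, and only then score tdTomato.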